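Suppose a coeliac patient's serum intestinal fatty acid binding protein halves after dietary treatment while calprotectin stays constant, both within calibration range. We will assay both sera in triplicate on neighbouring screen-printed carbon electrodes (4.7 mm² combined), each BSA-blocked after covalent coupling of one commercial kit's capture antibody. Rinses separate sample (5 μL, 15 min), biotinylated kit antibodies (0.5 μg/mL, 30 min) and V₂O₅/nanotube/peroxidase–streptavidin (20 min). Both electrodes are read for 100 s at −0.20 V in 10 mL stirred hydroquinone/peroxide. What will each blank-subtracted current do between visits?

Each electrode reports the label bound through its own capture antibody, so the fatty acid binding protein current should shrink while the calprotectin current holds steady.

For one to drag the other along, either the antibodies would have to recognise the wrong protein or benzoquinone made at one electrode would have to reach its neighbour in quantity. The proteins are structurally unrelated, and each is selected by a matched antibody pair, making appreciable cross-reaction unlikely. Benzoquinone is generated right at the surface that reduces it, and what escapes is stirred into 10 mL. As a rough estimate, product escaping at a rate equivalent to 1 μA for 100 s amounts to 0.5 nmol, or 50 nM, which is negligible beside the concentration at a labelled surface.

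The two readings are therefore effectively independent. The calprotectin current stays the same within replicate scatter, and the fatty acid binding protein cathodic current falls to the calibration value for half the concentration. The current itself halves only if that calibration is proportional.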